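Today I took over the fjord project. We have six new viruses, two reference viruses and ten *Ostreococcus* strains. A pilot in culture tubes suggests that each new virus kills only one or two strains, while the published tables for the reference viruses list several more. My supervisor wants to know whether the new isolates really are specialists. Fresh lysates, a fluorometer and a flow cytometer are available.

The specialist claim rests on the tubes that stayed green, and those tell me only what happens in liquid. The same strains might clear in soft agarose. On less susceptible hosts I could be missing something like half of what plates would show. More tubes won't reveal that, nor will comparing formats on the isolation host, which should lyse readily in both. Occasionally only liquid gives lysis, so I need all eighty pairs in both formats, sharing lysates, starter cultures, light and temperature.

That includes the reference viruses. Their published patterns may no longer hold, whether through evolution or differences in procedure.

For plates, I'll set exponentially growing cells in medium with 0.15% agarose and add duplicate 3 µl spots. After seven days I'll grade clearing as strong, small or turbid, or absent.

For tubes, I'll start near 10^6 cells and 10^7 particles per ml and read chlorophyll fluorescence for about fifteen days, dividing infected by control values. I want whole curves, since an endpoint could hide a crash and recovery, and lysis can be slow.

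A green culture might still make virus. I'll count particles in every culture and take ln(final concentration / initial concentration), then confirm rises by titrating on the isolation host against a cell-free control.

Wherever the formats conflict, I'll repeat with a dilution series. Neat lysate could clear a spot without replicating, but discrete plaques far down the series would indicate propagation.

My report will keep plate lysis, liquid lysis and production apart. Reproducible conflicts become "assay-dependent", and double negatives become "no detected lysis". If a strain won't grow in agarose, I'll vary its dose in liquid and limit the claim to liquid.

I can't simply scale up the pilot, because the evidence for the gap is narrow. Nor can I assign it a cause, since growth conditions, dose and ease of detection all differ.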